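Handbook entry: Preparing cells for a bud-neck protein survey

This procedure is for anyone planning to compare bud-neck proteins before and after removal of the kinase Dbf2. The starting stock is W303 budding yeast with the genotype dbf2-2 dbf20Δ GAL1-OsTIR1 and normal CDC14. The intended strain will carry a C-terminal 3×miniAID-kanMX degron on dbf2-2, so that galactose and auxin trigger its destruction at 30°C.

1. Introduce CDC14-TAB6-1 first. In this stock, even one uninduced miniAID repeat on dbf2-2 is lethal, mainly because too little Cdc14 phosphatase escapes the nucleolus. This allele loosens its anchoring and restores efficient growth.
2. Add the tag, select on G418 at 25°C, and sequence both loci to verify them.
3. Keep clones that fail only on galactose plus auxin, where their untagged parent must grow.
4. Give every control CDC14-TAB6-1, since it deregulates Cdc14.
5. Set the harvest time by western blot, because stalled growth does not prove complete depletion.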